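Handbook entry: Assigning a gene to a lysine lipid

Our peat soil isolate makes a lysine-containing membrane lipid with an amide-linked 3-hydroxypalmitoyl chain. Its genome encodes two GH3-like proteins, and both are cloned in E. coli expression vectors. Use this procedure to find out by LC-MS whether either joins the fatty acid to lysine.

Most people would first extract lipids from induced cultures, but an active GH3-like enzyme can make nothing detectable in living E. coli, possibly because free fatty acid is scarce. Start with supplemented lysate.

1. Prepare candidate and empty-vector extracts at about 1.5 mg/mL protein. The latter reveals host background.
2. Set up palmitate and 3-hydroxypalmitate separately, because the acid matching the mature lipid can give a far weaker signal.
3. Dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100. Sonicate in Tris for 20 minutes to disperse it.
4. Make 200 µL reactions containing this suspension, 100 µL extract, 50 mM Tris (pH 8), 5–10 mM ATP, 10 mM MgCl₂ and 1 mM lysine. ATP and magnesium allow the enzyme to activate the acid.
5. Incubate for 30–60 minutes at 30°C, extract by Bligh–Dyer and pool replicates for sensitivity. Palmitoyl lysine gives [M−H]⁻ 383.328.
6. Omit ATP, magnesium and fatty acid in turn, since a real signal should fall sharply.

These conditions derive from one ornithine enzyme. The lysine concentration is untested, so try several.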